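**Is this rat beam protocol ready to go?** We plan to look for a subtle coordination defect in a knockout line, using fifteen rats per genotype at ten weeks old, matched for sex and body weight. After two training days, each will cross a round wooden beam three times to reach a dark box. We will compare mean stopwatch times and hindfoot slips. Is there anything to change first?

**Best answer**

Most people would ask whether heavier rats will do worse, but your matching deals with that. I'm more interested in the fact that you score completion of a task that can be completed in more than one way. When the preferred way is weakened, another can take up the load, and the missing gene seems unimportant.

Microbiologists meet this when bacteria lacking the receptor for an iron-carrying protein grow on that protein anyway, probably by collecting leaked iron through another transporter. The receptor's importance shows only when free iron is made scarcer.

Your equivalent of growth is reaching the box, and the side route is crawling. A rat hugging the beam might also have fewer chances to slip, so both measures could wrongly clear the knockout.

In mice, a mild deficit can be hidden by crawling at about walking speed. That isn't found in every lab, and in rats it is a suspicion to test, so check whether crawled trials take longer than walked ones on the same beam.

Before starting, pilot about four diameters that run from easy to difficult for control rats. The informative one could be intermediate or the very narrowest. Film three trials on each with belly and hindlimbs visible, and have someone blind to genotype call every trial a walk, crawl or fail. Then compare walking success per rat, keeping failures in the denominator, alongside times and slips split by style.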